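In widefield correlation maps of visual cortex, a wavelet fit returns a plausible column spacing even when there are no columns. A uniform map inside a region of interest (ROI) gives about 0.9 mm, close to real spacings of about 0.8 mm. Before interpreting any spacing, compare it with this uniform null in the same ROI.

The likely reason is that the wavelet fits the ROI itself, although it may instead favor the longest wavelengths allowed. The control works either way.

In ferrets at or just before eye opening, expect evoked interneuron maps to give spacings about a fifth wider than excitatory maps, yet similar to their own null. After about a week of vision, the cell types give similar spacings. Comparing these cell types is not like-for-like, because different animals, viral constructs and ROIs could also contribute.

1. Look for repeating patches and plot correlation against distance. Modular maps give a clearly nonlinear curve, whereas widespread correlation declines almost linearly. Filter broadly, for example passing 0.05–3.2 mm, because narrow filters can create periodicity.
2. Fit Morlet wavelets to maps from a grid of seeds. Workable settings are k = 7, 24 orientations and 0.5–1 mm in 0.005 mm steps. Average the best wavelengths within each animal.
3. Fill each animal's ROI with a constant correlation and repeat the identical fit. If your pipeline subtracts the mean, check whether that erases this null. If so, first try a smooth, nonperiodic decay with matched noise.
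4. Compare real and null wavelengths with a paired test across animals. Report both, with the confidence interval of their difference.
5. Apply any questionable group's ROIs to clearly modular maps. If the spacing survives, those ROIs can reveal similarly strong columns.

Matching the null does not prove that columns are absent. Real columns can be about 0.9 mm apart, widespread activity may mask them, and spontaneous activity can be modular when evoked activity does not look so. Two-photon imaging offers an independent view: high correlations in both near (under 100 µm) and distant (300–400 µm) cell pairs indicate widespread coactivation.

This artifact holds for the settings above with hand-drawn ROIs in young, anesthetized ferrets, using grating-evoked interneuron signals (mDlx-GCaMP6s). Compute your own null for other species, cell types or pipelines too. Wavelet fitting remains appropriate for visibly modular maps that separate from their null.

By default, run the null for every animal, and compare spacings only between groups that show repeating patches and depart from it. For the rest, report that spacing could not be established.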